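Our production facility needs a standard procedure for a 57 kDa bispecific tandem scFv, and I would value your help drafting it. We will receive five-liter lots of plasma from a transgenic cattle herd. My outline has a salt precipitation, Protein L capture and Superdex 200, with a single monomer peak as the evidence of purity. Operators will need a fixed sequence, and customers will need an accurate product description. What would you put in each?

Your outline needs a Protein G flow-through step in every lot. Protein L is listed as not binding bovine immunoglobulin, but the material it captures from this plasma includes bovine IgG, albumin–product complexes and bovine kappa light chain. Protein G takes out most of the IgG, while your product, lacking an Fc, passes through.

Give the operators this sequence.

1. Bring the plasma to 50% ammonium sulfate saturation and retain the pellet. It holds most of the product, and most albumin stays in the supernatant.
2. Dissolve the pellet in phosphate-buffered saline.
3. Load on Protein L, elute with acid and neutralize.
4. Exchange into phosphate-buffered saline at pH 7.2.
5. Load on Protein G and **collect the flow-through as product**. Make this instruction prominent, since operators will have kept the bound fraction on the previous column. Specify Protein G by name, because Protein A removes less IgG.
6. Run the flow-through, which still holds a little IgG, albumin complexes and kappa chain, on Superdex 200. Pool the monomer, which contains little albumin.

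Remove the claim that one peak demonstrates purity. A species assigned to kappa chain, about 50 kDa on nonreducing gels, remains with the monomer through size exclusion.

You may ask whether this procedure is certain to deliver. For a tandem scFv from bovine plasma, you can count on removing most of the IgG and much of the albumin, so the added column belongs in the standard process. You should equally count on some kappa chain remaining. The monomer still directs immune cells to kill antigen-positive tumor cells without reducing the viability of antigen-negative ones. Two things aren't established: how much product the Protein G step costs, and whether kappa chain alters potency. Issue the procedure with all six steps, take yield figures from your own lots, and list residual bovine kappa chain in the customer description.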